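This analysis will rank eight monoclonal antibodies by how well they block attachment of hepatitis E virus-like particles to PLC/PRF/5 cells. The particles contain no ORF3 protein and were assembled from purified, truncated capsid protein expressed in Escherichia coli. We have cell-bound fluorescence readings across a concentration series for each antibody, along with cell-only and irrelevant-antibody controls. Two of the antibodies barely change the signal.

The usual approach reads inhibition directly from untreated particles, which misleads when a membrane hides the capsid. That happens with virus released by PLC/PRF/5 cells, even without ORF3, and calls for deoxycholate treatment and ultrafiltration. These particles, however, were assembled from purified protein and never acquired a membrane, so the direct reading is sound.

We will subtract cell-only background, normalize to the irrelevant antibody, fit inhibition curves and rank the concentrations giving 50% blocking. The two flat curves will be reported as showing little blocking within the tested range.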